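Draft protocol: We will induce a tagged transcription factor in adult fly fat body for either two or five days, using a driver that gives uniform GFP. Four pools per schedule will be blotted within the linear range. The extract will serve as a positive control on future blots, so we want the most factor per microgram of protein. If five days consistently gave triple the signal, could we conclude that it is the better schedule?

Comments: This ratio lumps together cells that may differ, and lumping flattens any change confined to a few. Genome-wide counts similarly obscure a repeat's enrichment on one sex chromosome by including its copies on all the others. Here, despite uniform GFP, the factor might accumulate in only a minority of cells, and a per-cell claim would require staining to count them.

However, the error arises only when the average is attributed to individual cells. You want the concentration in an extract, which is exactly what the blot measures. Triple the yield is equally useful whichever cells supply it, so the conclusion would hold.

1. Load equal total protein from each pool.
2. Compare the schedules across replicates.
3. Adopt the one giving more factor per microgram.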